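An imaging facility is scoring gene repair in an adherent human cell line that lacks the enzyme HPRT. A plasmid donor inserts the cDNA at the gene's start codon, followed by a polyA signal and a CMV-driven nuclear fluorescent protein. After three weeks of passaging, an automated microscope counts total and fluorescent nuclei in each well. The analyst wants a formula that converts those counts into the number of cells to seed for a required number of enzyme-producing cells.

Dividing the required number by the fluorescent fraction could leave wells with almost no producers. To see why, let R be the fluorescent fraction and q the share of those cells making enzyme. If producers are all fluorescent, their fraction is P = qR.

Fluorescence requires only a retained CMV cassette. Enzyme requires correct insertion and an active native promoter, which the downstream promoter may suppress even across a polyA. Nothing therefore holds q near one, and it can approach zero while R stays high.

Now remove the internal promoter and build stop-free cDNA, P2A, reporter, WPRE and polyA. Ribosomes reach the reporter by translating the cDNA first, so q should approach one.

Measure P by immunostaining, subtracting the positive fraction in unedited wells, and compare brightness with wild-type cells. Then q = P/R, and cells to seed = producers required/P. If q is low although junction PCR shows frequent correct insertion, change the donor instead of seeding more.

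Suppression is an unproven explanation for a failure seen at one locus, so measure q for yours.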